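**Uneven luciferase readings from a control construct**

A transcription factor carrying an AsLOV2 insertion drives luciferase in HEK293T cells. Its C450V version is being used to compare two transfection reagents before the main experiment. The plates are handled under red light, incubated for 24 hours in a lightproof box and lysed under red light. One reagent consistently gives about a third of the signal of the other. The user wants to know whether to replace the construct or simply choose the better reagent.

Keep the construct, and choose the reagent as usual by comparing background-subtracted signal and cell health across replicate wells. C450V causes trouble when it serves as a dark-state control through hours of blue light, where it can still switch tenfold or more and Q513L is the better first choice. These plates never see blue light, so residual switching cannot explain the difference. Reports of that switching vary between labs, so if you later illuminate overnight, first compare your control in light and darkness under those conditions.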